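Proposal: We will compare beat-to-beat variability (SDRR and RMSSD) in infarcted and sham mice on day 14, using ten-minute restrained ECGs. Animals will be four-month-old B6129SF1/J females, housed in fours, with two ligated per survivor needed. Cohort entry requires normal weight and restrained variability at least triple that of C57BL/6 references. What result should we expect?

Review: You seek a decline in restrained animals, and a decline can be missed when the measure starts near its minimum. That can happen in C57BL/6, where variability is so low, probably from sympathetic predominance, that infarction barely changes it. Your mice, however, are C57BL/6 × 129 hybrids, which can start three to four times higher. Laboratories differ on this, so it needs checking, but your entry criterion already does that.

Expect lower values after infarction. The fall can reach 60–80%, though it may be smaller in purchased mice against shams. Your numbers cover losing about half, so proceed as written.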